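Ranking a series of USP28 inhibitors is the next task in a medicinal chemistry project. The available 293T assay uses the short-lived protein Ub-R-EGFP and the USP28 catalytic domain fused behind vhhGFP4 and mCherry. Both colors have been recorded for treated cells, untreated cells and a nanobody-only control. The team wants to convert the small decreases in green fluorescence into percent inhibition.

A direct conversion would understate inhibition. To see why, approximate the signal at fixed expression as F = B + C(1 − i), where B is the signal without catalysis, C is the catalytic contribution, and i is the fraction inhibited. The largest possible fractional drop is then C/(B + C).

A tightly tethered enzyme can protect the reporter almost fully just by being bound, making B large and leaving little room for C. Measuring B requires a dead-enzyme fusion, because the nanobody alone can underestimate it. Yet subtraction cannot enlarge C. Binding itself must weaken.

Introduce R35Q into vhhGFP4 and test it with active USP28, dead USP28 and no enzyme. Bin cells logarithmically by mCherry, fit mean EGFP against mean mCherry with a four-parameter logistic curve, and find the mCherry level M that crosses an EGFP threshold set from untransfected cells. Look for a large M(dead)/M(active) together with a bright active signal. Confirm that a validated inhibitor lowers EGFP, then rank the compounds by IC50 in stable pools treated for 16–24 hours.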